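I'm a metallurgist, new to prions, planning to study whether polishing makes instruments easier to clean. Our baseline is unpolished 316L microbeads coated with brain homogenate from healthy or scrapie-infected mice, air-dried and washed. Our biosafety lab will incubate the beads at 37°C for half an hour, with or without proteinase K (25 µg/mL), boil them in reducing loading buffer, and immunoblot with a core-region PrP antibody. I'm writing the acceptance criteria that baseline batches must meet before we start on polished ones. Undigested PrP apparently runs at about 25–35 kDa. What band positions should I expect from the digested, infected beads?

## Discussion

What happens in ordinary homogenate? Proteinase K destroys normal PrP and trims the exposed N terminus from the scrapie form. The surviving core carries zero, one or two sugar chains. It gives three bands near 19 to 21, 23 to 25 and 27 to 30 kDa. Can I assume the same for protein dried onto steel? I need to think about access.

Is the enzyme dose too low? It is ordinary, and washed beads carry little protein. Will the antibody miss the product? It recognizes the core, so it should see both trimmed and untrimmed forms. Will anything come off the beads? Boiling in SDS loading buffer should release enough to read, even if recovery is incomplete.

Which part of PrP is likely to grip the metal? The N terminus is flexible, positively charged and rich in histidines that bind metal ions. That makes it a good candidate for binding the oxide film on 316L. It is also the very part the enzyme must remove to shift the bands. Drying could pin it down further, and washing selects the most tightly held molecules. So the usual cleavage sites may be shielded.

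Would normal PrP be protected too? It might be in part. But its core is easily digested, so I still expect its signal to fade greatly. The infected beads could then keep a resistant signal with little change in size. A criterion demanding the classic shift would reject good batches.

My expectation is therefore signal remaining at roughly 25 to 35 kDa, close to the undigested positions, possibly with some trimmed bands below. This is an inference from surface chemistry, and I hold it with only modest confidence.

I would accept batches on reproducible signal from digested infected beads and negligible signal from digested healthy beads. Before fixing any band positions, I would run one pilot beside the same homogenate digested in solution, which should show the classic shift.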